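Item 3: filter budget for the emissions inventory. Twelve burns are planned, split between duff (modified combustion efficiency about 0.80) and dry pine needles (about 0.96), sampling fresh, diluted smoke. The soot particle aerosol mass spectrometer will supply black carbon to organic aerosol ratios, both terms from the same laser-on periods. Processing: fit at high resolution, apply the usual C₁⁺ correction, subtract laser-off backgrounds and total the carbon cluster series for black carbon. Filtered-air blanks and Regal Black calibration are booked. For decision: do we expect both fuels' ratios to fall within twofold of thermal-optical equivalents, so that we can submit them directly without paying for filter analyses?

The infrared laser is there to vaporise black carbon, but it also heats anything else that absorbs at its wavelength. Pine needles burning at an efficiency of 0.96 are mostly flaming and should yield enough soot to dominate the carbon cluster signal. Duff at 0.80 is smouldering, producing very little soot and abundant organic matter, which can include tarry, weakly infrared-absorbing material. In the beam, that material may char or fragment into the same cluster ions that are being totalled as black carbon.

The question is then whether any processing step removes this contribution. High-resolution fitting separates carbon clusters from other ions of the same nominal mass, but a C₃⁺ ion from tar has exactly the mass of one from soot. The usual C₁⁺ correction limits organic interference at that ion by scaling it to a larger cluster, so any organic contribution to the larger cluster is carried into the corrected value. Laser-off subtraction removes fragments made by the heated vaporiser, but cannot remove those that exist only when the laser is on. Filtering the air removes the interfering particles along with the soot, and Regal Black contains almost no comparable organic matter, so neither booked control would expose the problem.

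Dilution evaporates some organics, although a filter sampling the same stream would share that shift. Taking both terms from the same periods eliminates mismatch as the fire evolves, but leaves misassigned carbon untouched.

The consequence depends on how little soot is present. If, for illustration, one percent of organic mass registered as black carbon, a true ratio of 0.5 would barely move, whereas a true ratio of 0.002 would rise sixfold. The actual fraction is unknown, but duff leaves very little margin.

Twofold agreement is therefore a reasonable expectation for pine needles and an unsafe one for duff. Submit the needle ratios directly, and fund thermal-optical filters for the duff burns as the source of their inventory values. Because that analysis also chars organics, report duff elemental carbon as an upper limit wherever it cannot be distinguished from the pyrolysis correction.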